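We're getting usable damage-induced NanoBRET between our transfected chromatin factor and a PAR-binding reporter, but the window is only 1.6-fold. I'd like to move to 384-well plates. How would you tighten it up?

I'd first lower the NanoLuc donor, since excess unpaired donor dilutes the response. Try donor to acceptor DNA ratios of 1:10 and 1:100, then test both tag orientations.

Next, run a damage dose and time course, reading every two minutes for half an hour. A PARG inhibitor, such as 1 µM PDD00017273, should enlarge and prolong the signal, but check that baseline doesn't rise too, and omit it if you're studying turnover.

If you use oxidative damage, compare total PAR with your fusion and the tag alone. Excess CHD6 suppresses peroxide-induced PAR even with PARG inhibited, though other factors may not. If yours does, express less, keeping it as the donor.

For 384 wells, transfect in bulk and replate about 8,000 cells in 40 µL of phenol-red-free medium in white plates. Subtract no-ligand controls, use olaparib to define the floor, and match dispensing to reading order.

A 1.6-fold window is workable with CVs around 3 to 4%, so aim for Z′ above 0.5. If variability persists, make a stable line.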